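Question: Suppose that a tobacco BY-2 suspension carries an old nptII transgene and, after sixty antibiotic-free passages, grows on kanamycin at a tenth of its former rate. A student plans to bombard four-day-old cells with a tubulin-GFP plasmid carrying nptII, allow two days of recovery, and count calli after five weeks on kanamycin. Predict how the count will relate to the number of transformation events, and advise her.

Model answer: The design takes a much reduced activity as its zero. Where a response is amplified, a fraction of normal activity can give much of the normal output. Thus an overexpressed β2 adrenergic receptor labelled "uncoupled" still triggers a substantial calcium signal, probably because a few surface receptors suffice.

Here the slow growth suggests that resident nptII is still expressed, and five weeks of division supplies the amplification, favouring the most resistant cells. The count will probably exceed the number of new events, perhaps greatly, so she would credit the bombardment with calli that received nothing.

The requirement for reusing a marker is complete loss of its expression and resistance. In Phytophthora sojae, partly silenced recipients give numerous false positives on G418, but fully silenced ones can be selected cleanly with fresh nptII while retaining the original DNA. Tobacco need not behave identically, and its silent transgenes can suppress incoming copies.

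She should look for a subline as sensitive as wild type, with no nptII transcript by RT-PCR. Bombarded without DNA, it should give no calli on kanamycin and grow well without it, and a pilot with plasmid should give resistant calli. Failing these tests, she needs another marker.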